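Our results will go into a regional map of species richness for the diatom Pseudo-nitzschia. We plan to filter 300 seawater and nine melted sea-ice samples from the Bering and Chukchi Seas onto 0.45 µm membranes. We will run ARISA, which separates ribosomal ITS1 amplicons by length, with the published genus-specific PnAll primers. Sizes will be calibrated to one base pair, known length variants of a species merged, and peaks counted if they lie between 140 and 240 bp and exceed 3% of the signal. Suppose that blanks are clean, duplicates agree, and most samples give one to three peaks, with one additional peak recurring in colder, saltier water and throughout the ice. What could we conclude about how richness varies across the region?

With only one to three peaks in most samples, a single extra peak raises apparent richness by a third to double, so your map depends heavily on what that peak is. Contamination or random PCR noise is an unlikely source, since blanks are clean, duplicates agree and the peak follows the environment. Splitting one species into two is also a limited concern, because you size to one base pair and merge known variants.

The 3% cutoff will hide rare species, especially during blooms, and species sharing an ITS1 length will count as one. Both make your counts conservative, but neither readily explains one particular peak recurring in cold water and throughout the ice.

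That distribution raises the question of what else the primers could amplify there. ARISA reports only length, so the genus assignment rests entirely on primer specificity, which depends on the organisms present. Fragilariopsis is a very close relative of Pseudo-nitzschia, and species such as F. cylindrus and F. oceanica are abundant in Arctic ice and cold water. Your membranes will retain them. Close relatives can share primer sites, and abundant template can amplify despite a mismatch or two, plausibly giving a product between 140 and 240 bp. Such a product would duplicate well and be absent from blanks. A cold-water Pseudo-nitzschia such as P. obtusa could give the same pattern, so the ecology cannot settle its identity. If the peak is foreign, you would add one false species precisely where the water is cold and salty, creating a convincing regional gradient.

You could therefore conclude that amplicon composition varies with water mass, but not yet that Pseudo-nitzschia richness is higher in cold water or ice. I think off-target Fragilariopsis is a substantial risk, though I cannot be sure from length alone. Sequence that fragment from several ice and seawater samples, and leave it out of the mapped species counts until it is placed within the genus.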